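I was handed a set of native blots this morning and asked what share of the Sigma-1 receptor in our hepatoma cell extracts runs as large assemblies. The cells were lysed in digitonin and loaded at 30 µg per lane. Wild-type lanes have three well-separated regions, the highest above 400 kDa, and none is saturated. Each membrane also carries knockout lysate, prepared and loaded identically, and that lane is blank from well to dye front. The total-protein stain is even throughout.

My first decision is whether the highest region belongs in the calculation. I know that a strong top band can be background on native blots, particularly with a lot of RIPA lysate in the lane, and that a clean SDS-PAGE result does not exclude it. Such a band gives itself away by staying about as dark in cells that lack the receptor.

Here the knockout lane is empty at that height, with the same buffer, load and exposure. The stain tells me that protein really was present in it. All three regions therefore depend on the receptor, and it is reasonable for large assemblies to survive a mild detergent like digitonin. Dropping the top one would discard real signal.

I will do ordinary densitometry. I will draw the same three boxes in each lane, subtract local membrane background, and calculate top/(top + middle + bottom). Then I will summarise across independent lysates. I will describe the result as the share of receptor signal in large assemblies after digitonin extraction, without claiming a subunit count.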